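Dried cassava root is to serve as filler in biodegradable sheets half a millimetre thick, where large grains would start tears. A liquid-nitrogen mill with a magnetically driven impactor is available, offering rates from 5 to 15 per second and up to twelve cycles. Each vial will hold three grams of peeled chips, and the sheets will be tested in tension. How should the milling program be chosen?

The task offers an adjustable intensity and a goal that seems to call for all of it. Such goals are often best met partway up the scale, because harder driving can also encourage unproductive events. In some polymer networks, for example, an oversupply of the molecule that joins the chains lowers the softening temperature, probably by blocking attachment sites with small rings.

Here the quantity easily oversupplied is impactor rate. In dried root, going from 10 to 15 per second can roughly double both the mean diameter and the size of the coarse tail, possibly because strokes are cut short. Choosing the maximum could thus produce weak sheets and get a useful filler rejected. These figures rest on one material, so cassava's optimum must be measured.

Choose the rate before the duration, since an intermediate rate can grind finest and added cycles do not offset too high a one. Precool three-gram loads for five minutes, then mill at 8, 10, 12 and 15 for four 3-minute cycles, cooling for a minute between them. Compare surface-weighted means and 90th-percentile diameters by laser diffraction, and confirm the best rate with independent loads. Finally, test cycles of one to five minutes at that rate, and adopt the shortest on the plateau.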